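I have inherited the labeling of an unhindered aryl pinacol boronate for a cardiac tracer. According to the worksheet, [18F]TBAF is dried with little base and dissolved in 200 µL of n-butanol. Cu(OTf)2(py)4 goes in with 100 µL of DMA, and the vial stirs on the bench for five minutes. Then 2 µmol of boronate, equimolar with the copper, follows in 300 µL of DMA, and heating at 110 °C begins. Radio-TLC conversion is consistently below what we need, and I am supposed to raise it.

Most people would start by using more precursor, and that is my instinct too. Is there any reason to hold back?

There would be if the boronate went in together with the copper, or ahead of it. The fluoride then gets no time alone with the copper, conversion at low loading can fall by about half, and a loading curve exaggerates how much precursor is needed. But this worksheet already gives copper and fluoride five minutes at room temperature, with the boronate last. I have nothing to recover there. The solvent ratio is also right at 1:2, and 2 µmol is a small charge.

So I will run an ordinary loading series at 2, 4, 7 and 12 µmol, in replicate, with equimolar copper and the same sequence and heating time throughout. I will read conversion by radio-TLC and take the lowest loading that reliably meets our target. At that loading I will confirm identity by HPLC co-injection and check separation from the protodeboronated arene against its standard.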